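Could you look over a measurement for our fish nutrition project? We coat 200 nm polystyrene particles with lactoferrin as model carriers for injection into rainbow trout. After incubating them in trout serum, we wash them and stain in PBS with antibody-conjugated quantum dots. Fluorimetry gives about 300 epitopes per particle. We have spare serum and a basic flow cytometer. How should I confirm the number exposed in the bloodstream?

Label with the serum present. Washing removes loosely associated proteins that probably screen epitopes, so your count could be ten to twenty times too high. In 50% serum, expect roughly 5–20% of the buffer fluorescence, even after depleting free target. That range rests on few systems, so check it for trout.

1. Start near 10¹¹ particles/mL, increasing until side scatter clears a probe-only blank. Single particles disappear into noise, so each event must contain many. Then fix concentration, flow and detector settings.
2. Titrate probe in PBS and in 50% lactoferrin-depleted serum for an hour with agitation, at the same trout-appropriate temperature. Read without washing.
3. Subtract background, fit saturation curves and compare plateaus.
4. Expose particles to serum, wash, then label in PBS. Full recovery shows that the epitopes remain.
5. Label in PBS, wash, then read in serum. Unchanged fluorescence excludes optical interference.

If both controls pass and an assay shows negligible free lactoferrin, attribute the drop to hindered access. Report both conditions as semi-quantitative averages.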